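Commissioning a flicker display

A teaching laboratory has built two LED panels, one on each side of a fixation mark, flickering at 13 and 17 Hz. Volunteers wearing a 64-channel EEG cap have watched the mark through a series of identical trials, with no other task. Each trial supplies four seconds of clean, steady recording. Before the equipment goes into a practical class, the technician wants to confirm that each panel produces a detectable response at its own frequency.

Use the electrodes where each response is strongest, usually over the posterior scalp opposite the panel. That choice can mislead when attended and unattended stimuli are compared, because attention may act on the stimulus's own side, and a cluster-based permutation test across the scalp is then needed. Here all trials are alike, and the only question is whether a response exists. Choose peak electrodes from half the trials. Average the other half, Fourier transform the average, and look for narrow peaks at 13 and 17 Hz standing above the neighbouring bins.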